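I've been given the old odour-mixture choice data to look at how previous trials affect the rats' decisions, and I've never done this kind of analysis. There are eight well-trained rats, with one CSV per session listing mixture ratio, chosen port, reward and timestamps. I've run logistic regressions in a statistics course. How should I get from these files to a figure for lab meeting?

Fit a logistic regression for each rat, predicting its choice from the current mixture and the previous few trials, and plot the history weights. It's the method from your course, and most of the work is arranging the data.

Start by stacking the CSVs into one table with rat, session and trial columns. Keep sessions with stable performance, code choice as 1 for right and 0 for left, and scale the mixture from -1 to +1, with positive favouring right. Ask whether the odour-to-port mapping differed between rats and whether errors triggered repeat trials, which would masquerade as history effects. Then plot each rat's proportion of right choices against mixture. Clean S-shaped curves are a good check on your coding.

Next, make two history columns. The win column is +1 if the previous choice was a rewarded right, -1 for a rewarded left and 0 otherwise, and the loss column is the same for unrewarded choices. Build these within each session and before removing aborted or repeated trials, or you'll pair up the wrong trials.

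In R, fit glm(right ~ mixture + win1 + loss1, family = binomial) for one rat. A positive win weight means it repeats rewarded choices, and a negative loss weight means it switches after errors. Once that works, extend to about seven trials back and run all eight rats.

For the figure, make one panel of psychometric curves split by whether the previous trial was a left or right win, and another of win and loss weights against trials back. Show thin lines for individuals and the mean with a 95% confidence interval, using the eight rats as your sample. Expect small effects in well-trained animals, most visible near 50:50 mixtures.

Before presenting, refit with the next trial's choice as an extra predictor. It can't cause the current choice, so a weight as large as your history weights warns that slowly drifting side bias may explain them.

Also look for positive loss weights that barely fade with lag, and repetition that rises over consecutive errors. Both suggest disengaged spells on one side, which can supply enough of a good rat's errors to make switching look like repeating. If you see either, present the loss weights as provisional. The next step is to label engaged trials with a hidden-state model (a GLM-HMM) and refit on those, checking with simulated history-free rats that the split doesn't itself create switching.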